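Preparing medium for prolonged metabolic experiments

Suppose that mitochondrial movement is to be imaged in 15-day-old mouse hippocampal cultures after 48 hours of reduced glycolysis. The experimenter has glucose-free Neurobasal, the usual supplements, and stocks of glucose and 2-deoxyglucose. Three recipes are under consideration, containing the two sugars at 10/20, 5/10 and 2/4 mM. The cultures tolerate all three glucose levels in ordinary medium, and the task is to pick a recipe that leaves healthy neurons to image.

Although these recipes share a ratio, they are not interchangeable. Expect death to increase toward the dilute end, because glucose that sustains uninhibited neurons may no longer suffice alongside 2-deoxyglucose. Begin with 10/20 mM, which can preserve normal survival despite containing the most inhibitor.

The direction of this effect is better supported than any cutoff. Check it locally by dividing propidium iodide-positive by Hoechst-positive nuclei at 48 hours, comparing each recipe with glucose-matched wells in which mannitol replaces the inhibitor. Where death is excessive, try more glucose instead of further dilution.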